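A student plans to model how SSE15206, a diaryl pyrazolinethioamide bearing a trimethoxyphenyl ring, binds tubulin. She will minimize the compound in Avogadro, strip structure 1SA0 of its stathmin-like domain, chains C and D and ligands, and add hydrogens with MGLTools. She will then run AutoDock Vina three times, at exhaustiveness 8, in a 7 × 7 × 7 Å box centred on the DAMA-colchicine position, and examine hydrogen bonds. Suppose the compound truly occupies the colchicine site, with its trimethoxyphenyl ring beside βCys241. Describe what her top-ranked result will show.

Vina was developed on drug-like ligands in preformed protein pockets, so I first ask whether this system fits. It largely does: chains A and B retain the colchicine site, already opened by a trimethoxyphenyl ligand. A rigid receptor and approximate scoring could misrank poses, but would not ordinarily prevent a sensible one.

The method also assumes that the search box can hold the whole ligand, because Vina penalizes heavy atoms outside it. Her box extends only 3.5 Å from its centre along each axis. I estimate the trimethoxyphenyl group alone at roughly 7 Å across, and the whole branched molecule at roughly 11 to 13 Å long. The cube's diagonal is about 12 Å, but a bulky molecule cannot use those narrow corners. The true pose will almost certainly extend outside the box, so the search will penalize the very answer she wants. Three runs could agree simply because they share that constraint.

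I expect her top result to be a cramped, box-dictated pose, probably with clashes and a weak or positive score, or she may get no usable pose. It will not reliably reproduce the ring's position beside βCys241, and any hydrogen bonds will be uninterpretable. Its location in the colchicine site proves nothing, since she allowed nowhere else. She should enlarge the box to roughly 20 to 25 Å per side, confirm that redocked DAMA-colchicine returns within about 2 Å of its crystal pose, and then dock both enantiomers of SSE15206.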